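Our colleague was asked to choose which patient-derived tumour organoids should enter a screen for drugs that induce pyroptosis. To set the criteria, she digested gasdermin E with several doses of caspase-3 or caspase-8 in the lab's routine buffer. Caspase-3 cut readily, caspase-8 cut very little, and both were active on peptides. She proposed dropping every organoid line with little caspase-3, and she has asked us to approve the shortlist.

The shortlist should wait, because it assumes that cleavage in one buffer predicts cleavage in stressed tumour cells. Those cells can acidify. At pH 6.5, caspase-8 cuts gasdermin E markedly better, and in acidified cells it appears to do without caspase-3. She could be discarding responsive lines. This rests on little evidence, so she should verify it as follows.

First, she should prepare 25 mM MES, 25 mM HEPES, 100 mM NaCl, 0.1% CHAPS, 10% sucrose and 10 mM fresh DTT at pH 7.4, 7.0 and 6.5, set at 37 °C and rechecked with the protein storage buffers added.

Twelve reactions follow. Six contain 2 µM gasdermin E with or without 100 nM caspase-8 at each pH. Two at pH 6.5 use a caspase inhibitor or the D270A mutant, and both should lose the fragment. Four test specificity at the two extremes, pairing caspase-8 with a known substrate and caspase-3 with gasdermin E.

Samples from 0, 30 and 120 minutes give the fraction cleaved, f, compared on one gel. Well below Km, −ln(1 − f)/(E × t) approximates kcat/Km, where E is active enzyme concentration and t is time. Uniformly weak cutting would justify more enzyme or dimer-stabilizing salts.

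She should then measure pH inside treated organoids, match the digest to it, and deplete the caspases one at a time, since their shared Asp270 site makes fragment size uninformative. About 5 mM ammonium chloride can oppose acidification, and about 20 mM lactic acid given with the drug can impose it. Hydrochloric acid should reproduce that effect, whereas sodium lactate should not. Because acidity may also activate caspases upstream, the digest remains the test of direct cleavage.

If treated cells stay neutral, her criterion is reasonable. If they acidify and cleavage needs caspase-8 but not caspase-3, lines with caspase-8 and gasdermin E should stay. The answer may differ between drugs.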